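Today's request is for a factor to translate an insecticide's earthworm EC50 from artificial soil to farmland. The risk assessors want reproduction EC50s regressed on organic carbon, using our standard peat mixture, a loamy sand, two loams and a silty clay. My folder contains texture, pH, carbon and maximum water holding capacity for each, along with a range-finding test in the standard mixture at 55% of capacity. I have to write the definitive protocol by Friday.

Ordinarily I would wet everything to 40–60% of capacity, but equal percentages do not make water equally available. Even at 60%, a fine soil can sit around −1,600 hPa, dry enough to halt cocoon production. Drought stress could then shift my EC50s, and the regression would credit it to carbon. I must match matric potential first.

1. I will pack three sieved samples per soil as in the test vessels and measure dry bulk density.

2. After saturating them, I will record equilibrium water contents from pF 0 to at least 2.5, using a suction table and pressure plate. Here pF is log10 of suction h in hPa.

3. I will fit volumetric content by least squares to θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n), where θr and θs are residual and saturated contents and α and n control shape. A poorly fitting aggregated soil gets a weighted sum of two curves.

4. The standard mixture's pF at 55% of capacity becomes the shared target. It should be near 1.6, or −40 hPa.

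5. I will convert each θ at that target to w = θ × water density/dry bulk density. The addition, including dosing solution, is dry mass × (w − existing gravimetric content). This may put the farm soils at 65–80% of capacity. I must accept and document that, since capping them at 60% would defeat the purpose.

6. I will mix the insecticide into barely moist soil and finish watering vessel by vessel to avoid compaction.

7. Two days later, I will check moisture and suction in worm-free vessels, then hold water content within 10% of target.

Support for pF 1.6 is limited to a few soils, so I will compare control reproduction before regressing anything. EC50s may still differ severalfold, and pH could contribute alongside carbon.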